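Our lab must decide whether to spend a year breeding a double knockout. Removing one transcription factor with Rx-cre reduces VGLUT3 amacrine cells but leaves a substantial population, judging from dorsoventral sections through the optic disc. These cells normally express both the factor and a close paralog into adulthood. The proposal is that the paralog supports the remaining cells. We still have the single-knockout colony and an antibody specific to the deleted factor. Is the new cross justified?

**1. What must be done before any breeding?**

Co-stain the remaining VGLUT3 cells for the supposedly deleted factor, with control retina processed alongside. Compensation can explain only cells that actually lack it. Any that retain it escaped Cre and need no further explanation.

Escape is plausible because Rx-cre can delete completely in nasal retina while sparing patches elsewhere, including the tissue in dorsoventral sections. For a cell-autonomous requirement, apparent loss ≈ true loss × fraction recombined. With two-thirds recombination, about a third of the cells would remain even if the paralog contributed nothing.

**2. How can the lab get a count that supports a decision?**

Label new eyes as left or right and mark their orientation before removal. Map the factor on oriented wholemounts, with a Cre reporter if possible, and draw the fully deleted zone independently of VGLUT3 staining. Trust this map over the expected nasal pattern, which is a qualitative finding from just one colony.

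Assuming the pattern holds, embed one eye per animal for nasotemporal cutting and use sections near the optic disc. Base the decision on nasal counts against controls matched for region and eccentricity, and present temporal counts separately.

Wholemount the partner eye and sample central and peripheral retina once each per quadrant. Fields of about 0.045 mm² suit common amacrine types, though sparse survivors may need counting throughout. Multiply average density by retinal area for a total, keeping the quadrant figures because that total includes mosaic tissue. Verify the loss with another marker of this type, in case VGLUT3 expression alone has fallen. Examine all quadrants for secondary losses of other types.

**3. Which outcome would justify the cross?**

An appreciable population of factor-negative cells in fully deleted retina would make compensation worth testing, although it would not prove it. If that region is essentially empty and survivors elsewhere retain the factor, incomplete recombination explains the remainder, and these counts give no reason to breed the double knockout.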